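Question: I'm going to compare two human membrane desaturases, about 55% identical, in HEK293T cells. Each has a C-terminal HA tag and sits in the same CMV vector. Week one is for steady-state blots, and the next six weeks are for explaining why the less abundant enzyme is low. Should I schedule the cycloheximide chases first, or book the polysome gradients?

Best answer: Both schedules rest on a ranking obtained under a single arrangement. When two things have different requirements, treating them identically can leave one near its best and the other badly handicapped.

People doing virus-free cell fusion assays meet this with a shortened receptor whose missing end is supplied as a peptide. It can look feeble on the intact receptor's schedule, yet do much better after a long preincubation with peptide, probably because it engages slowly.

For you, the inherited arrangement is the backbone. A desaturase that fits it poorly will look inherently scarce, and you could spend six weeks explaining a property of your construct.

Keeping the vector constant doesn't cancel its effect. It can hold back one coding sequence much more than a relative, and even a large gap can close in another CMV vector. Interplay with the 5′ untranslated region may be responsible, though neither the cause nor the frequency is established.

So schedule cloning first. Move both genes, with the same tags and Kozak sequences, into a vector that differs between promoter and start codon. Transfect all four constructs side by side from at least two plasmid preps, and blot lysate dilutions so that every band is quantifiable. Normalize to loading and calculate the ratio of the enzymes within each vector. Book the chases and gradients only if the gap persists.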